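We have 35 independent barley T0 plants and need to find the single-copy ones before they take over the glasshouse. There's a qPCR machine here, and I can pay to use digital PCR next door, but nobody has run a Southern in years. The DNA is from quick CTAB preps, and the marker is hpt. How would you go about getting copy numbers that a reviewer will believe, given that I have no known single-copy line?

I would pay for digital PCR on all 35. It measures hpt against an endogenous gene directly, so it needs no single-copy calibrator, and it separates one copy from two more convincingly than qPCR.

- Duplex a FAM probe assay for hpt with a HEX assay for a published, validated single-copy barley reference. Aim for amplicons of 70 to 150 bp, and optimise on a few plants first.
- Treat the CTAB preps with RNase and quantify by fluorimetry. Reprecipitate or column-clean any that are viscous or amplify poorly.
- Digest with an enzyme that cuts within the T-DNA but outside both amplicons. Otherwise tandem copies share a partition and count as one.
- Load about 50 to 100 ng per 20 µL droplet reaction, since barley's large genome gives only about 200 copies per ng. Run duplicates, with wild-type and no-template controls.
- Calculate copy number as twice the ratio of hpt to reference. A hemizygous single-copy T0 gives a ratio of 0.5.

Set acceptance limits beforehand, such as 0.8 to 1.2 copies, and report confidence intervals. Repeat intermediate values using a different tiller rather than rounding them, as they can reflect chimerism or poor DNA. Residual Agrobacterium can inflate counts, so check candidates with a bacterial chromosomal or vir gene PCR.

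Then assay the candidates for your gene of interest, because one hpt copy does not guarantee one intact T-DNA, and check for vector backbone. Keep eight to ten good lines if you have them, and cull the clear multicopy plants.

For the paper, genotype about 40 T1 seedlings per chosen line. Expect 3:1 segregation, with digital PCR on a subset showing zero, one and two copies, which also finds your homozygotes. Segregation alone only establishes a single locus.

If cost is limiting, rank all 35 by efficiency-checked qPCR and confirm the lowest dozen next door. Should a reviewer want insertion structure, junction or long-read sequencing of the final lines can replace a Southern.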